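Glance at a fly's genotype, see the repressor GAL80, and you might cross off every neuron where its promoter is said to be active. You could cross off too many. Some keep expressing the transgene, probably because they make too little repressor, and they can still drive the behaviour you're studying. A tool's advertised pattern can be much wider than its real one.

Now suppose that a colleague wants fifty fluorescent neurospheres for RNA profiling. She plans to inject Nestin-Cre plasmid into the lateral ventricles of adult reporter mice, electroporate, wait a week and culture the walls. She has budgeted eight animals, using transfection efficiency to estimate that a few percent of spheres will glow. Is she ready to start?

Her arithmetic assumes that the cells she wants get their fair share of the treatment. If a whole subtype is left out, averages mislead. Her sphere founders are like those overlooked fly neurons, included on paper and unaffected in practice, so she'll have spheres aplenty and nothing to profile.

In flies you might try more repressor, but here the obstacle is probably the route. Adult ventricular electroporation labels largely the ependymal layer, and gives essentially no labelled spheres with Nestin, GFAP or CAG promoters, even after eight weeks. Tell her to use GFAP-CreERT2 reporter mice with tamoxifen. She should pilot about three, disregard clusters of five to ten cells, confirm that the big spheres passage, and budget from those.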